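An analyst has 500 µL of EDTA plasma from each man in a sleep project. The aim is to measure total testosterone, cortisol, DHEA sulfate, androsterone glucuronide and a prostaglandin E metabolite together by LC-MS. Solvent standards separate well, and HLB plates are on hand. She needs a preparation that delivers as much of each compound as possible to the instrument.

The usual approach precipitates protein immediately, but this can discard whatever the protein holds. Suppose a fraction b of an analyte is bound, a fraction t of that enters the pellet, and extraction has efficiency E. Recovery is then E × (1 − bt).

Skipping precipitation risks column fouling, so reduce b beforehand. Phosphoric acid seems suitable but can depress overall recovery. Proteolysis instead dismantles the binding proteins. To plasma containing internal standards, add 10 µL of proteinase K (20 mg/mL) and 10 µL of CaCl2 (0.25 M), and agitate for 15 minutes at 37 °C.

Now precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of chilled methanol, and centrifuge cold. Methanol makes up 500/1,270, or 39%. To keep E high, dilute 750 µL with 450 µL of water, giving 25% for HLB loading. Wash with water, then 5% acetonitrile, and elute with acetonitrile.

This mechanism is probable but unproven. Test it by checking that raw endogenous areas rise and then plateau with digestion time.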